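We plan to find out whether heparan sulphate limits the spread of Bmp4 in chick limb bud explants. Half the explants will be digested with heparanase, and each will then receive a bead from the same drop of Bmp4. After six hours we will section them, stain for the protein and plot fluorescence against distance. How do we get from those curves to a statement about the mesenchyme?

Start from what makes a curve. Fluorescence at any distance depends on what the bead has supplied and on how the tissue handles it. Two curves therefore isolate the tissue only if supply is equal.

Next, a bead holds its initial load minus its losses. Sharing a drop equalises the load, but losses can depend on the surroundings. In embryonic mouse forebrain explants, heparanase pretreatment costs an Fgf8 bead about half its signal by four hours, while control beads stay steady. Whether Bmp4 beads in limb do likewise isn't established, so equality has to be measured.

For each explant, calculate B = mean intensity in a thin band at the bead's outer edge − background, using sections stained together and one unsaturated exposure. If the groups differ in B beyond the scatter between explants, their curves confound source with tissue.

It follows that you need times before any such gap opens. Add parallel groups fixed early, for instance at one and two hours, report any depletion, and draw conclusions about mesenchyme only where B agrees.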